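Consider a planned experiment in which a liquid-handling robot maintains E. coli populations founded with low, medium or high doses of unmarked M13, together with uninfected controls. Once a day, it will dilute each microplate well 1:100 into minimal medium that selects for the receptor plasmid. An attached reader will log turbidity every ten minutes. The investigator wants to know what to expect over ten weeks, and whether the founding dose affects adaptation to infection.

Program the robot to add about 1% uninfected ancestral cells at every transfer. It should dispense 196 µl of medium, 2 µl from the previous well and 2 µl from a clean reservoir of overnight ancestor diluted 1:100. Start with cultures confirmed to contain phage, and give control wells the same supplement. Under this transfer regime, the incoming hosts maintain M13, although they also introduce gene flow and additional horizontal transmission.

With simple dilution, the phage can be lost from a majority of wells, even where infection initially accelerates growth and the plasmid remains under selection. Frequent turbidity readings offer no safeguard. Bacteria evolve faster growth without phage, so the curves can go on improving after the infection has ended.

Persistence must therefore be measured separately. At regular intervals, freeze a copy of the plate and spot cell-free filtrate from every well onto soft agar containing the uninfected ancestor. Examine negative wells by PCR for phage genes. Compare adaptation to infection among founding doses only over periods in which phage is confirmed present.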